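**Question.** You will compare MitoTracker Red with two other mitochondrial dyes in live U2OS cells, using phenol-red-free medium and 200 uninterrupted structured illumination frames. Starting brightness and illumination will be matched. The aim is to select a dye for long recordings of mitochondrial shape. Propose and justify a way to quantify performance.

**Model answer.** Fluorescence must identify one compartment over time, yet a fluorophore that escapes can shine equally well elsewhere. Thus a reporter protein made in one root cell can enter its neighbours and falsely widen a gene's apparent territory.

Here, dye from light-damaged mitochondria can enter the endoplasmic reticulum. Whole-cell intensity would overstate usable signal, might rise early, and could favour the wrong dye.

I would therefore generate a mitochondrial mask for each frame with one automatic threshold rule, checking that it keeps dim mitochondria and omits reticulum. I would plot background-corrected mitochondrial retention alongside whole-cell retention, reporting frames to 20% loss and the final value. Separately, I would score fluorescence outside the mask and frames until mitochondrial width reaches 125% of baseline.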